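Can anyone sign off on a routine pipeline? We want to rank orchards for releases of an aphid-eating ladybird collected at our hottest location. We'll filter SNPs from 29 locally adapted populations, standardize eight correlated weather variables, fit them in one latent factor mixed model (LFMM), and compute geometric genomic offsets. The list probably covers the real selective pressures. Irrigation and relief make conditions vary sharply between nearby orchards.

Best answer: One step asks 29 data points to assign responsibility among eight partly interchangeable inputs. Whenever inputs can stand in for one another, a model may describe its training data nicely while getting their separate contributions badly wrong.

Your offsets are built from those contributions, so the errors will probably push up some orchards' scores much more than others. You could withhold ladybirds from places where they would thrive. In a landscape this broken, the ranking may be worse than one made from weather differences alone.

Change the fitting step before you run it. Loop over the variables, fitting one LFMM each time, and collect the effect sizes in a single matrix B, with L SNP rows and eight columns. Each orchard's offset is dᵀBᵀBd/L, where d is its standardized difference from the collection site. Shared effects enter more than once, but the ranking tends to improve anyway. As that advantage is unconfirmed on real data, compare against squared Euclidean distance and a joint fit of the environmental principal components covering about 95% of variance, and release first where all three give low scores.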